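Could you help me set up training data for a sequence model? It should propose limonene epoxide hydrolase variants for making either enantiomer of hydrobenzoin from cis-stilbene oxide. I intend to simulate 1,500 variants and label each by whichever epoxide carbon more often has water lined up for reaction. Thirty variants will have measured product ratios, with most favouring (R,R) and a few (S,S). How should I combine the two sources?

Test the simulated labels before combining anything. They are near-attack conformation counts, which give the wrong major product roughly half the time for this enzyme and substrate. A model could learn them perfectly and still propose the wrong variants. Adding starting structures or simulation time won't repair them.

1. Simulate only the thirty measured variants, using your intended settings.
2. Score the (R,R) and (S,S) groups separately. The labels must recover both and outperform calling everything (R,R). That constant guess will already look accurate on your set.
3. If the labels fail, cancel the large run and exclude no sequence because of its counts.
4. For a few interesting candidates, consider comparing the two transition states in a DFT active-site cluster. The limited evidence covers only highly selective enzymes, so check known variants of both preferences first. Take the lower state as the predicted direction, then measure. Never train on the gap's size, which errs by around 5 kJ/mol or more.

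Budget for more chiral assays, and train on measured enantiomeric excess.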